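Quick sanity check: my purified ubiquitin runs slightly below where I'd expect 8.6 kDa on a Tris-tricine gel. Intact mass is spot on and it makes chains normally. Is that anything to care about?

No, that's nothing to worry about. Ubiquitin commonly runs a little below its true mass, because small proteins vary in how they bind SDS and migrate, and ladders are only approximate in that range, especially prestained ones.

The correct intact mass rules out truncation, and normal chain formation shows that the C terminus is intact and the protein is functional. Go ahead and use it, and keep an aliquot of this batch as your monoubiquitin marker for future gels.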